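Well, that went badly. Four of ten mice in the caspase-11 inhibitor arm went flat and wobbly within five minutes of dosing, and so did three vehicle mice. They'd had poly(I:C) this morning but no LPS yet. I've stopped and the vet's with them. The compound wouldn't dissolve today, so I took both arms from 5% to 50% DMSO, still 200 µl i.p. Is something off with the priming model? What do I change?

It's almost certainly the DMSO. Vehicle mice went down too, within minutes and before any LPS, so there's no reason to change the priming. At 50%, each mouse received 100 µl of DMSO, roughly 4 to 5 g/kg, in a very hypertonic solution that can cause abdominal pain, ataxia and collapse. Mixing DMSO with water also releases heat, so a fresh preparation may have gone in warm.

Stopping was right. Give the vet the dose and timing, and let them guide warming, fluids and euthanasia decisions. Don't give LPS to any of this cohort, including those that look well, because that much DMSO injures the peritoneum and alters inflammatory responses. Save the dosing solutions and report the adverse event, including the formulation change, to your animal care committee.

Next time, return to 5% DMSO, or 10% at most. If the compound dissolved before, suspect DMSO that has absorbed water, cold diluent, or a new lot or salt form, and recheck the weighing calculation. Dissolve it completely in fresh anhydrous DMSO with brief sonication, then add warm diluent slowly while mixing. If it precipitates on dilution, try 5% DMSO in saline containing 20% sulfobutylether-β-cyclodextrin. Another option is 5% DMSO, 30% PEG300, 5% Tween 80 and 60% saline, added in that order. Failing those, split the dose or ask the supplier about a suspension.

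Make a trial batch the day before, and check that it stays clear for as long as dosing takes. Once the new vehicle is approved, give it to three primed mice, and the formulated compound to another three, without LPS. Watch closely for an hour, then check temperature and weight through 24 hours. If they still react, check pH, diluent and injection technique, and compare with unprimed mice. On the study day, have the compound in solution before you prime anything, so a solubility problem only costs you a morning.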